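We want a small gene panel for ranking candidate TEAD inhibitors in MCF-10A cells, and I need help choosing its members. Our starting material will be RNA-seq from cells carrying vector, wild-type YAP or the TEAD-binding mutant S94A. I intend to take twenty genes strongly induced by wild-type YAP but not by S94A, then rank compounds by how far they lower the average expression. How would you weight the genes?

Lists like yours arise whenever a gene needs the part of YAP that S94A alters. That part supports association with serum response factor as well as TEAD, so the list can mix genes with different requirements. IL6 would pass your filter, yet in MCF-10A cells overexpressing wild-type YAP it rises when TEAD is depleted. Averaging in such genes could make a real loss of TEAD activity look weak, so membership matters more than weighting.

Before fixing the panel, profile wild-type YAP cells with control shRNA and with a combined TEAD1/3/4 shRNA. Profile vector cells with both too, since TEAD has effects apart from YAP that can move a gene's baseline. Check that CYR61 and ANKRD1 are reduced.

For each candidate, calculate the log fold change of YAP over vector within each shRNA background. Retain genes whose expression in YAP cells and induction over vector both fall with knockdown. Agreement for a familiar target such as CTGF does not vouch for the rest.

Drop the genes whose induction holds up, and build your compound score from those that pass.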